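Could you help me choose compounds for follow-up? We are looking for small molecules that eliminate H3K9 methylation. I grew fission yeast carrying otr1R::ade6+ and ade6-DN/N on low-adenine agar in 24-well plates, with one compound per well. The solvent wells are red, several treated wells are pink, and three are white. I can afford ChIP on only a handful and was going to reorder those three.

Your colors come from a pigment whose accumulation depends on reporter expression, the rest of the adenine pathway and the endogenous ade6 allele. Cells without H3K9 methylation are close to white with ade6-m210, yet pink with your allele. Add solvent-treated clr4∆ ade6-DN/N wells and prioritize compounds that reproduce their pink. Extra whiteness does not imply better inhibition, and could reflect effects on chaperones, transcription or pigment production. This guidance rests mainly on mutants, and findings vary between labs, so check reporter RNA in both color groups before committing to ChIP.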